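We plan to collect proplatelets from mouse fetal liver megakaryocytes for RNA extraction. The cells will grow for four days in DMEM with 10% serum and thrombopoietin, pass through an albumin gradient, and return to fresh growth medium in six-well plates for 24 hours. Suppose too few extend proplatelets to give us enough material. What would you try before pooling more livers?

I'd start with your use of one medium for both building the cells and harvesting their product. Signals that keep a cell cycling can work against a task that it performs in only one part of the cycle.

Megakaryocytes need repeated cycles to become polyploid, but make proplatelets almost entirely in G1. Fresh serum probably pushes some onward when you want them to wait. A thin harvest could therefore come from perfectly good cells, and you'd be spending animals to compensate.

Keep serum for maturation, but wash it away gently after the gradient and put the cells straight into warm, serum-free DMEM. This can bring more of them to form proplatelets within 24 hours. It also applies to marrow cells, even without the hirudin they usually need.

Not every lab sees the benefit, so divide at least three independent preparations between the two media, with equal thrombopoietin. Compare viability and absolute numbers of proplatelet-bearing cells before scaling up. Since starvation may itself change the RNA, extract from the serum-containing wells too.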